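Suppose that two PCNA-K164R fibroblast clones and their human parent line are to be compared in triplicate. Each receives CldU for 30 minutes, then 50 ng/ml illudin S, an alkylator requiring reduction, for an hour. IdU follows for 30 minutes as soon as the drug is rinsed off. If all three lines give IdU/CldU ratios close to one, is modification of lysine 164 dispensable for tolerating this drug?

The test is applied at a fixed moment, with no evidence that the system is ready. Whenever preparation takes time, a premature test turns "not yet" into "never". In certain mutant mice, for example, the implantation signal LIF fails on the normal day but works a day later, because the uterus is slow to become receptive.

Here the forks are examined before the drug has had its full effect. The defect would be understated in every replicate, and lysine 164 wrongly declared unnecessary.

Illudin S acts increasingly over the hours following washout, probably because reduction must precede adduct formation. The correct design retains the initial CldU pulse and inserts three hours without drug or label between washout and IdU. Mutant tracks then shorten, while wild-type tracks change little. Continuity between the colors must be sacrificed to this wait. Divide median IdU length by median CldU length, and check that identically timed vehicle controls stay near one.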